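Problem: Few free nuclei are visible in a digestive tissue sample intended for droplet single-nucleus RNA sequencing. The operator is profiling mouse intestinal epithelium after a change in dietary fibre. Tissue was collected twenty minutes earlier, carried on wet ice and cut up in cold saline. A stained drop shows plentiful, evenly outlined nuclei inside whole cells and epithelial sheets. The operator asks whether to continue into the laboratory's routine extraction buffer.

Likely cause: The cells have not yet been lysed, which is normal at this stage.

How to decide: A shortage of free nuclei can mean either destruction or incomplete release. Destruction by routine buffer is a concern in frozen shrimp hepatopancreas, and possibly in similarly delicate frozen digestive organs. There, thawing liberates the nuclei and leaves them exposed to detergent. This sample was never frozen, and the slide shows its nuclei still enclosed in cells. Detergent has its ordinary job to do, and withholding it would leave many nuclei trapped.

Action: Continue with the routine extraction.

1. Transfer the tissue to ice-cold salt-Tris buffer containing about 0.03% Tween-20.
2. Mince on ice for the usual five to ten minutes.
3. Strain out the fragments, add wash buffer and centrifuge at 500 g for five minutes at 4°C.
4. Resuspend in buffer containing RNase inhibitor and stain another drop.

Confirmation: Proceed to loading when nuclei are free and smooth and debris is sparse. Extend disruption only if whole cells persist, and ease off if nuclei begin to bleb.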